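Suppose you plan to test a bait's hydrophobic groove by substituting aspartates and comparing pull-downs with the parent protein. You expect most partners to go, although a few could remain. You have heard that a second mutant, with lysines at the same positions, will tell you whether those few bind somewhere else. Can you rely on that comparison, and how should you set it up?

A mutant that sheds most partners but keeps a few deserves attention, because the losses make it look like a complete knockout of the site. Without the second mutant, you can misclassify real partners. Human TRC40, overexpressed in cultured cells, retains golgin-84 with aspartates in its groove, yet binds substantially less with lysines. CASP binds both mutants better than the parent.

The comparison is therefore more decisive in one direction. A loss shows sensitivity to the groove residues, though the effect could be indirect. Retention with both only points towards another site. How well the TRC40 pattern carries over to your bait is something your own blots must show.

1. Put the lysines at exactly the aspartate positions, in the same parent construct, so that only the substituted residues differ.
2. Express empty vector, parent and both mutants together. You need the empty vector to tell retained binding from sticking to beads.
3. Pull down from cytosol with no detergent or crosslinker. The first can disrupt hydrophobic binding, and the second can fix passing contacts.
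4. Blot for every surviving partner, whatever its sequence. The golgins that TRC40 retains share a transmembrane histidine, but it would be a gamble to select other proteins on that basis.
5. Include a known groove client, such as Stx5 for TRC40. It should fall with the aspartates, showing that the mutation works.
6. Divide partner signal by recovered bait and compare each mutant with the parent, so that low bait recovery is not mistaken for lost binding.

Keep any partner that binds the parent above background. If it falls with either mutant, record it as groove-sensitive. If both hold it above background, take it forward for mapping of other surfaces.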